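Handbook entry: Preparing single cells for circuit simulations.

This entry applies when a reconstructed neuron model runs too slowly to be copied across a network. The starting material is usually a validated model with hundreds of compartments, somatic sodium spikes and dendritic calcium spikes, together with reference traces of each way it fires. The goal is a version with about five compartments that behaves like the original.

1. After merging branches, place one long, thin cylinder carrying dendritic channels between soma and dendrites. Merging shortens the tree, which can erase Purkinje tonic firing or pyramidal bursting. Extra dendritic load does not replace distance.
2. Scale dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by original over reduced dendritic area, to compensate for missing membrane.
3. Tune the cylinder's length against every firing mode, rescaling each time. Use your own axial resistivity, because suitable length depends on it.
4. If bursts disappear, try both directions, because excessive length also removes them.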